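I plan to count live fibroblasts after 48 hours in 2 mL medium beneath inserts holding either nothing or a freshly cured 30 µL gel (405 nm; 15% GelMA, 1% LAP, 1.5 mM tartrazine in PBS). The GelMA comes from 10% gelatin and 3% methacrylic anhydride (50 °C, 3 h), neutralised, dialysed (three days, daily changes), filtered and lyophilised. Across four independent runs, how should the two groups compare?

Your count reflects how many cells attached, divided and survived over 48 hours. Since the gel never touches them, any difference has to come mainly from something diffusing out. If nothing harmful escapes, the counts should match the empty inserts, so the question is what dose a 30 µL gel can deliver after roughly 68-fold dilution.

LAP is the first candidate. At 1% it is about 34 mM in the gel, but even complete release gives only 0.015%, or 0.5 mM, in the well. Fibroblasts generally tolerate that, and it would probably take a few times more to cause a clear loss. The curing radicals are short-lived, and your cells aren't illuminated.

Methacrylate left from synthesis is the second. With no dialysis at all, I estimate roughly 8 mM in the medium, which could matter. However, it is neutralised, small and freely diffusible. Even a modest tenfold removal at each daily change brings it to around 10 µM, so dialysis would have to fail badly to affect the count.

Tartrazine could shade the bottom of the gel and leave some uncured, but the LAP estimate already assumes total release, and dissolved GelMA could reach only about 2 mg/mL of a benign protein. The dye itself reaches about 22 µM, too little for likely toxicity, and it won't create or conceal cells in a direct count. Nor is a little soluble gelatin likely to boost growth enough to hide substantial killing in ordinary serum-containing medium.

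I expect similar live counts in both groups across your four runs, with high viability and at most a small dip under the gels that is hard to separate from run-to-run variation. That would show that the leachables are tolerated at this dilution, though it wouldn't tell you how cells would fare inside the gel during curing.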